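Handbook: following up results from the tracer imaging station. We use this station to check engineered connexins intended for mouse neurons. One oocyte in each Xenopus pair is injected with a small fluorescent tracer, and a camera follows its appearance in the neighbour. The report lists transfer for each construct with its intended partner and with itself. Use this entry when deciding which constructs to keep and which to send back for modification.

1. Mark constructs that pass tracer to themselves as awaiting mammalian testing. Whether read by camera or electrode, an oocyte can show self-coupling that is undetectable in mammalian cells. Discarding now risks losing a good construct.

2. Express each construct in HEK cells lacking Cx43 and Cx45, and confirm that it reaches the membrane. Native junctions can hide added coupling, while poor trafficking can imitate selectivity.

3. Patch both cells in about ten pairs per condition, covering each construct with itself, the intended combination and untransfected cells. Current can reveal channels that pass tracer poorly.

4. Hold at −45 mV and step one cell from −160 to +70 mV. Test junctional current at the largest voltage difference against untransfected pairs by rank-sum tests, correcting because there are several comparisons.

5. Let these recordings decide. Keep partners that couple only with each other, provided the uncertainty rules out a troublesome leak. Send back those that self-couple here too.

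6. Never waive the retest. The disagreement has been seen for just one variant, so other oocyte positives may hold up.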